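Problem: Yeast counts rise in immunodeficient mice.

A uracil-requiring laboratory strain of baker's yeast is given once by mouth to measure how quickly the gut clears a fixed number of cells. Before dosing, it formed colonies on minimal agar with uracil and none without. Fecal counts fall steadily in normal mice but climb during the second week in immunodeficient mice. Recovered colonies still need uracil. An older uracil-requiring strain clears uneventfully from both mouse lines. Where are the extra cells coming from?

The recovered colonies still need uracil, which argues against reversion and suggests that the yeast is finding uracil in the mouse. Plates with plenty or none cannot show whether a trace is enough.

Measure how little the strain needs, using the older strain as your reference. Wash both twice, then inoculate duplicate cultures in defined medium containing zero uracil or twofold steps from 0.25 to 512 µM. Read growth at a fixed time in three independent experiments. For each strain, record where growth first exceeds the zero control and where it levels off, extending the range if needed.

If your strain starts growing at low micromolar concentrations, or far below the older one, assume that it can multiply in the animals. Its counts then reflect growth as well as clearance, so use the more demanding strain for this measurement.

There is no validated safe cutoff, and culture results cannot prove what feeds yeast in the gut. Confirm your choice in a four-week pilot at the intended dose, with both mouse lines and humane endpoints.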